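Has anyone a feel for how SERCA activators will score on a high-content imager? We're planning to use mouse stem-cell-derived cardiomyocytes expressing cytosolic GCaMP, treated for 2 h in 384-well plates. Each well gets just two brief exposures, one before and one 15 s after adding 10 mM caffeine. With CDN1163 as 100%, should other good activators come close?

Best answer: Bleaching is the first thing people raise with imagers, but two brief exposures make it negligible. What matters more is that you're comparing drugs at one late moment in a fading signal. A standard that happens to delay the fading will dominate that comparison, however well the others hit the intended target.

In dye-loaded HL-1 cells, CDN1163 raises the caffeine peak and also pushes half-decay, with increasing dose, from about 3 s to 50 s, possibly via slower Na⁺/Ca²⁺ exchange. Other activators remain at 3–5 s. If your cells do likewise, which needs checking, the control will still be bright at 15 s while good compounds look nearly inactive.

Film vehicle and top-dose CDN1163 wells for three minutes to see whether their decays differ. Then run the screen as time courses too, with frames no more than 2 s apart. Extract half-decay from every well and flag marked slowing as possible off-target activity. Drop CDN1163 as your 100%, and rank unflagged doses by peak minus baseline, relative to vehicle on the same plate.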